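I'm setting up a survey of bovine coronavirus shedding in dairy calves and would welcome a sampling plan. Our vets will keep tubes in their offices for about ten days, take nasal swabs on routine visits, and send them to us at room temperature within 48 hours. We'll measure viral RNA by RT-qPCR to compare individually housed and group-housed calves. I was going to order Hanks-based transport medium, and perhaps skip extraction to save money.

Hanks-based medium fits badly with skipping extraction. In BEARmix reactions, more than about 1 μL of the Hanks-based medium V-C-M inhibits amplification, whereas water containing proteinase K allows about 13 μL in a 20 μL reaction. Assume your medium would restrict you similarly.

Proteinase K water is what I would try first. The dilute enzyme keeps its activity for more than two weeks at room temperature, and SARS-CoV-2 RNA in spiked nasal fluid survives three days in such a solution. Calf swabs in ten-day-old solution go beyond that evidence, so the plan includes one small comparison.

1. Make up 0.4 mg/mL proteinase K in plain water and put 1 mL in each tube before distribution. You can then digest and heat each specimen without opening it.

2. Have the vets insert the swab, close the cap and write down the collection time. Ask them to keep samples out of hot vehicles.

3. On arrival, and no later than day three, incubate the unopened tubes under appropriate containment for 30 minutes at 37°C and then 30 minutes at 75°C. This abolishes detectable infectivity of cultured SARS-CoV-2, but treat your swabs as infectious until you have confirmed inactivation locally.

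4. Purify RNA from 140 μL and elute in 40 μL. I would keep extraction in the budget. Concentrated RNA is more sensitive, so it will catch more light shedders, and direct addition after storage is unproven.

5. Before sending out kits, put one positive calf swab into ten-day-old solution and split the liquid. Process half at once and half after three days at room temperature, then run both extracts on one plate.

My working expectation is that the two Cq values will agree within replicate scatter. Should the stored half come up later, arrange same-day delivery and processing. Otherwise, send the vets their prefilled tubes and book the 48-hour service.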